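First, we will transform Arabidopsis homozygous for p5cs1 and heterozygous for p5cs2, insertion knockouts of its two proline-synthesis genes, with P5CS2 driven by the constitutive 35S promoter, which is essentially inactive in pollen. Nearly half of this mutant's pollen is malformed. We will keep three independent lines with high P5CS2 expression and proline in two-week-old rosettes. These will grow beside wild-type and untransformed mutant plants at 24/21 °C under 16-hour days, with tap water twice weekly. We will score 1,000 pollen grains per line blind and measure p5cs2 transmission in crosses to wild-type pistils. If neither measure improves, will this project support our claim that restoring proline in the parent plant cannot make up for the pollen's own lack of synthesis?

Unchanged pollen shape and p5cs2 transmission would tell you that the transgene failed to rescue the double-mutant grains. Your claim goes further, because it requires that the parent's proline was actually restored where and when those grains could have used it.

The scoring is strong enough. With 1,000 grains and nearly half malformed, the sampling error is about 1.6 percentage points, so a substantial rescue would be obvious. Crossing onto wild-type pistils tests function separately from appearance and removes female defects. Three independent lines make an unlucky insertion an unlikely explanation. Leaky expression in pollen is also no threat to a negative result, since it would favour rescue.

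The evidence for restoration, however, comes from two-week-old rosettes, while pollen develops weeks later inside anthers. Microspores have no cytoplasmic connections to the parent and draw nutrients from the locular fluid, supplied by the tapetum and anther wall. The 35S promoter is uneven in anthers and notably weak in the tapetum. Leaf proline could arrive through the phloem, but only if the surplus lasts. P5CS is feedback-inhibited by proline, excess proline induces its own breakdown, and strongly expressed transgenes can become silenced with age, sometimes suppressing the native gene too. All three lines could therefore have rich seedlings and poorly supplied flowers. You would then see no improvement even if pollen were perfectly able to use parental proline.

As it stands, a negative result would show only that this construct does not rescue. I am confident of that limit, although I cannot say whether your lines will actually fall short at flowering. Before making the broader claim, measure free proline in flowering stems and staged developing anthers from all three lines beside both controls, separating anther tissue from pollen as far as possible so that defective grains do not lower the reading. If the surrounding tissue reaches at least wild-type levels and the pollen still fails, your claim will have real support.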